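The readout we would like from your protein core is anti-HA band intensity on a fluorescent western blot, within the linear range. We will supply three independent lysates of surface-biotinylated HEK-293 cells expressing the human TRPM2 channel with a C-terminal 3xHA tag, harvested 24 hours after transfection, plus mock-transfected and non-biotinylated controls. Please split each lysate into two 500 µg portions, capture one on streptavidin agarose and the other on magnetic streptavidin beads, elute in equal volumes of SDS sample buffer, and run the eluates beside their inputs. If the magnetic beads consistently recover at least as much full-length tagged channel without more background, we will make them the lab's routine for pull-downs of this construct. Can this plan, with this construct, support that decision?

Let's start with the channel in the cell. Some overexpressed TRPM2 will probably stay in internal membranes, and if its calcium entry damages cells, the biotin reagent could reach that pool too. That would matter for a claim about surface abundance, but here both beads receive the same labelled mixture from a split lysate, so neither gets a head start.

Could the tag come off? The C-terminus is cytosolic, and the HA epitope has no lysine for the usual amine-reactive reagent to modify, so labelling shouldn't mask it. Proteolysis could remove it, but anything clipped before the split is missing equally from both portions. You're also scoring the full-length band at roughly 175 kDa, so smaller tagged fragments won't be counted.

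Then comes capture, where the channel competes with every other biotinylated protein. The beads may differ in capacity or in how well a large, detergent-coated tetramer reaches their streptavidin. Either could leave channel in the supernatant, but that is part of the performance you want to compare. Channel might also stick without biotin and flatter one bead type, which your non-biotinylated control would expose. The mock control covers unrelated bands seen by the antibody.

At elution, some channel could stay bound, remain in the liquid trapped within the agarose, or aggregate in sample buffer and fail to enter the gel. Those losses needn't be equal, but you would suffer them in routine use too, so they fairly count against whichever bead causes them. Finally, equal elution volumes and linear detection make the bands comparable, the inputs show what was available, and three paired lysates show whether the result repeats well enough for a practical choice of reagent.

So yes, this plan with this construct can support the decision, and I'd run it as written.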